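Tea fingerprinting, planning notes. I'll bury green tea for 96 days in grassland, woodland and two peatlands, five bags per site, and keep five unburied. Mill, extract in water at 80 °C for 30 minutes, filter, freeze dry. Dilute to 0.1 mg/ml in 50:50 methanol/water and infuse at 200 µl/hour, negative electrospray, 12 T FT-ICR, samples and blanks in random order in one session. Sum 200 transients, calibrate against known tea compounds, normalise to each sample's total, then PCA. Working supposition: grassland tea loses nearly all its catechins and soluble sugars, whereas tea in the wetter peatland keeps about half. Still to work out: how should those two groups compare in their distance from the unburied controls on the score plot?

Let's start with what infusion fingerprinting needs, which is a soluble, reasonably low-salt mixture whose components ionise reproducibly. Tea extract suits it well, with catechins responding strongly in negative mode. Buried tea may bring in soil salts and humic material, but these would have to overwhelm the peatland's remaining catechins to reverse the comparison. That seems unlikely in diluted extracts that are still mainly derived from leaves.

Could spray variation invent the separation? Normalisation removes overall signal changes, summing 200 transients reduces noise, and random order in one session keeps drift from tracking site. The remaining variation should be far smaller than the difference between keeping half of the major compounds and losing nearly all of them.

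We also load equal extract masses and normalise to the total, so we see proportions. Suppose, purely for illustration, that catechins and sugars supply 60 of 100 signal units and everything else stays constant. Halving them leaves 30 of 70, or 43%, whereas losing 95% leaves 3 of 43, or 7%. If other solubles disappear too, the peatland tea looks even more like the starting material. This changes the spacing but preserves the order.

We should therefore see grassland tea farthest from the unburied controls and the wetter peatland tea closer, probably separated mainly along PC1, with catechin and sugar ions loading towards the controls. Peat-specific compounds may add an offset on PC2. The peatland group need not sit halfway and may be considerably nearer the controls, so these distances describe compositional change and cannot be read as percentage mass loss.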